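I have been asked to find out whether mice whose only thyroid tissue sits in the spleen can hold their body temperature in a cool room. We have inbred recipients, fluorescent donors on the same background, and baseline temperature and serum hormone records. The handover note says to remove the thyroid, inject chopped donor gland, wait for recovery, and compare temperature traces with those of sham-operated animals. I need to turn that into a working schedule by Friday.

These traces will reflect hormone made by whichever follicles survive my preparation. If the graft vanishes, I will merely be measuring hypothyroidism.

My instinct is to chop to 0.2 mm so oxygen reaches every cell. Yet pieces that fine tend to disappear, while those of 0.5–0.7 mm persist. Splenic grafts regain circulation in roughly two days, so the blade is probably the greater threat. For width d and injured depth t, the intact fraction is about (1 − 2t/d)³. Assuming t is 0.05 mm, I keep 13% at 0.2 mm and 63% at 0.7 mm. That explanation is untested, but it makes sense of keeping pieces large.

Here is my sequence.

1. A week ahead, I will move the spleen under the skin, vessels intact, for easier injection.
2. I will cut each donor lobe into about three pieces and trim them to 0.7 mm. Anything bigger risks bleeding from so thin an organ.
3. I will suspend 1.5 mg, roughly four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid. Neither this carrier nor moving the spleen is known to be essential.
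4. I will inject through a 20G needle, letting the tissue squeeze through its 0.6 mm bore. If pilot animals bleed, I will drop to 0.5 mm and 23G.
5. At four weeks, I will check that T3 and T4 have normalized. I will serially section pilot spleens, locate grafts by fluorescence, and count follicles every 50–75 µm, noting colloid, epithelial integrity and necrosis. Counts dip before rising between weeks two and eight, so an early low need not mean failure.
6. After temperature testing, I will look for a hormone fall following splenectomy to confirm the source.

Other labs have had mixed outcomes, and 0.7 mm is only a practical ceiling. I want to see our own pilot sections before booking the cool room.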